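Why would removing something important change so little? I've been reading about annexin A2, a surface protein that two proteases trim to nearly identical lengths on endothelial cells. Inhibit either, and the blot still shows a clipped band, so that enzyme looks irrelevant.

Then there's the nuclear import motif that also helps its protein associate with a partner. Replace it with an import signal elsewhere and association can survive, possibly because the newcomer binds in its place. Neither readout reveals who did the work.

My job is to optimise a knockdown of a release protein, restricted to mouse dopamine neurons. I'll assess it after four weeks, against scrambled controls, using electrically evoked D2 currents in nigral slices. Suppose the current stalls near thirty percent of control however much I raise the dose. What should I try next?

I'd be pressing harder on one contributor while reading an output that another could maintain. My equivalent of the second protease, or the stand-in signal, is norepinephrine axons, which the stimulus recruits and whose transmitter activates D2 receptors. The knockdown never reaches them, so I could discard a good construct as weak. As with the proteases, I need both routes blocked together.

After a deletion, this normally minor input can be about half the remaining current, and I suspect something similar here. I'll suppress it in knockdown and control slices with the α2 agonist UK14,304 (1 µM, about eight minutes), then look for recovery in 1 µM idazoxan to exclude rundown. I'll judge the construct by comparing the two groups' amplitudes in UK14,304.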